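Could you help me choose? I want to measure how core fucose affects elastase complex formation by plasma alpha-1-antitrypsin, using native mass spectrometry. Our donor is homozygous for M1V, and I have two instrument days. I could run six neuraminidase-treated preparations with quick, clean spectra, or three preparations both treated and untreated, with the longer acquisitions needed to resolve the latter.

Overlap with M3, only 14 Da lighter, is the usual concern, but your homozygous donor removes it.

The real difference is that one design relies wholly on a pared-down molecule. Parts that seem dispensable may supply contacts or hold others in position, so their removal can conceal a real interaction. In yeast two-hybrid tests, deleting a protein's membrane anchor can abolish binding, possibly for one of those reasons.

Your dispensable-looking part is sialic acid. Six digested preparations would give you a precise null, and you would wrongly rule fucose out.

Take the paired design. Core fucose probably helps M1V through the sialylated ends of its glycan, and once those are gone it gives no advantage, despite remaining attached. Use one substoichiometric elastase dose throughout. Within each aliquot, divide the monofucosylated form's complex-to-free ratio by that of the matching non-fucosylated form. Expect more than one untreated and about one digested. Report the untreated value as the fucose effect, and keep both arms whenever you change protein or variant.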